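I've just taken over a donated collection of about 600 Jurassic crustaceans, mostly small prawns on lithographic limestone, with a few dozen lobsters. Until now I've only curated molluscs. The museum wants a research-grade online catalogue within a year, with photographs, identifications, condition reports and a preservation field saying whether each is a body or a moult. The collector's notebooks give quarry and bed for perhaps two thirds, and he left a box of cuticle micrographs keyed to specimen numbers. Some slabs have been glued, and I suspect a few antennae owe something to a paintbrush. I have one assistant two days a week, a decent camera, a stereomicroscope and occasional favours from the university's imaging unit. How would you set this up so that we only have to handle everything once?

I'd use a single pass that captures enough evidence to identify and reinterpret specimens from photographs. Before moving any slabs, scan the notebooks and micrographs and set up one record per specimen, using Darwin Core fields, with linked tables for slabs and images. Leave missing localities as unknown. Then pilot thirty varied specimens and have a crustacean specialist review the results before you fix the procedure.

The field most likely to force rehandling is body versus moult. Record the observations separately: muscle, gut contents, carapace position and articulation. Derive the verdict from those, allowing probable and indeterminate. Soft tissue indicates a body, while an empty, connected shell with a displaced or missing carapace suggests a moult, as does a lobster carapace split along the midline. Emptiness counts only where comparable specimens from the same beds routinely preserve muscle. Don't assign the verdict from the micrographs alone. Altered inner lamination may support a lobster moult, but thin prawn cuticle can remain fully laminated after shedding. If intact lamination is your only evidence for a prawn, enter indeterminate rather than probable body.

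Work a drawer at a time, reuniting parts and counterparts first. Number, measure, inspect under the stereomicroscope, record condition, photograph and rehouse. Take an overall view with scale and label, the reverse, raking light from two directions, and close-ups of the rostrum, claws and tail fan. Add an ultraviolet photograph using a filtered 365 nm lamp and eye protection. Check focus and filenames before each slab leaves the bench.

Ultraviolet often reveals glue, paint and phosphatised muscle, but cuticle glows too. Confirm under magnification, where muscle shows fibres and painted antennae show pigment over the stone's grain. Mark restoration on a copy of the photograph and publish it with the record. Leave solvents and repairs to a conservator, and save university favours for one batch of important problems, such as radiography of suspected composites.

At 30 to 40 minutes each, allow 300 to 400 bench hours, roughly half your assistant's year. Plan two months for setup, seven for capture while you identify, and three for review and publication. If time slips, stop difficult identifications at genus or family and keep the full photography.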